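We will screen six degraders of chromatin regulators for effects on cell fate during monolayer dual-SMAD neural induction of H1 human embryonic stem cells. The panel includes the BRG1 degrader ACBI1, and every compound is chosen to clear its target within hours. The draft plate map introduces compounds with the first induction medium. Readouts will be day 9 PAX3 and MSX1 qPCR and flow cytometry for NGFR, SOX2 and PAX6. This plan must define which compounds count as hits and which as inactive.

**Arms.** Each compound will have a day −1 start, a day 0 start and matched vehicle, with daily dosing until day 9. The day −1 dose goes into TeSR-E8, at 0.5 µM for ACBI1. The draft map would wrongly score ACBI1 as negative for crest and dorsal markers. Despite rapid degradation, it raises them when begun 24 hours ahead and leaves them at control levels when begun at induction. Timing for the other targets is unknown, so each gets both starts. We will bank RNA and lysate on day 0.

**Endpoints.** We will express PAX3 and MSX1 relative to vehicle and count crest as NGFR-positive cells lacking both SOX2 and PAX6.

**Decision rules.** A compound that responds more strongly with the earlier start is a hit and keeps that schedule. Its banked RNA will be tested for priming using ZIC1, SOX21 and FEZF1. A compound that responds equally with both starts is a hit and needs no pretreatment for that readout. We will call a compound inactive on these endpoints only when neither arm responds and a blot confirms target loss.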